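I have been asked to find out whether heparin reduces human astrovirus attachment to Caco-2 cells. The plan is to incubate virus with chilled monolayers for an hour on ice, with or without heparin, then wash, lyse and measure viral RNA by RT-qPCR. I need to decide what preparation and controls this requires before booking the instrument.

Keeping everything cold through the final wash matters most, so that I measure attached virus. If I were warming the cells and then stopping infection with antibody, I would need a time course, since escape can be slow and depends on the antibody. These cells go straight from ice into lysis buffer, so that issue cannot arise. I'll wash all wells equally, include no-virus and cell-free controls, normalize viral RNA to a cellular transcript, and compare heparin with vehicle. I'm booking the run as planned.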